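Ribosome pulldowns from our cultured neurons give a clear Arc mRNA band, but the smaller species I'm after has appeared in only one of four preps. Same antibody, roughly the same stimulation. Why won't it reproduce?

My best bet is that the smaller species is a transient decay intermediate and your timing only caught it once. Arc is induced rapidly and undergoes translation-dependent nonsense-mediated decay, so roughly the same stimulation can give quite different amounts of fragment while the full-length band looks fine. Use sister cultures of the same age and density, stagger the stimulation, and harvest at exactly 15, 30, 60 and 120 minutes. Keep any cycloheximide pretreatment brief and identical, since it suppresses that decay.

Next, the one positive prep may have suffered nicking during the pulldown. Ribosomes and bound proteins protect parts of an RNA, so handling damage can produce a convincingly discrete band. Keep everything cold, use fresh RNase inhibitor at about 200 U/ml with DTT, and fix the time on the beads. An intact synthetic transcript added at lysis and checked in the unbound fraction will reveal nuclease activity.

The fragment could also be present every time but near your detection limit. Check this today by comparing the four preps. If the positive had the strongest full-length signal, pool more dishes and expose longer. If it had the poorest rRNA or the longest incubation, suspect damage.

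The most informative next experiment is to lyse one sister dish directly in TRIzol at each time point, alongside the input, bound and unbound RNA from the pulldown. Also hold some lysate for an extra hour before capture. A band in the direct extract that follows stimulation probably formed in the cells, while one that grows with holding formed in the tube. A band mostly in the unbound fraction suggests it carries few ribosomes or is losing them, so keep 10 mM magnesium and 100 µg/ml cycloheximide in the lysis and wash buffers.

If it remains marginal, induce Arc, add 5 µg/ml actinomycin D for about one half-life as measured in your cultures, then freeze ribosomes with 100 µg/ml emetine for ten minutes. Cutting off new full-length transcripts can raise the proportion of fragments. The benefit in neurons is uncertain, so compare with emetine alone and check that polysomes are preserved. You can also try a 3′ probe after Xrn1 knockdown, or map the end by ligation-mediated 5′ RACE. Save whatever remains of the positive prep as your reference.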